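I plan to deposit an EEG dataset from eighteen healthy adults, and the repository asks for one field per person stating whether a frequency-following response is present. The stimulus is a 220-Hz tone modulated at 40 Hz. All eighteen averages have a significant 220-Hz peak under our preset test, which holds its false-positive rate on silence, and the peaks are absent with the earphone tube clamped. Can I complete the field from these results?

Yes, you can. With this stimulus, further testing matters when someone fails at the carrier. A healthy listener occasionally passes only at the upper sideband, 260 Hz, and although the evidence for that is limited, it is a reason to test there before reporting that no response was detected.

You have nobody in that position. All eighteen pass at 220 Hz, and a valid carrier response is enough to count as present. A peak at 260 Hz would leave a person's entry unchanged, and so would the lack of one. Your controls already address the two concerns that could undermine a pass, since the silent data check the false-positive rate and the clamped recordings check for electrical leakage.

In the accompanying documentation, describe the stimulus, the detection test and both controls. State that presence was scored at the carrier, so that later users know what the field means. Then enter "present" for all eighteen and submit the dataset with the analysis you have.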